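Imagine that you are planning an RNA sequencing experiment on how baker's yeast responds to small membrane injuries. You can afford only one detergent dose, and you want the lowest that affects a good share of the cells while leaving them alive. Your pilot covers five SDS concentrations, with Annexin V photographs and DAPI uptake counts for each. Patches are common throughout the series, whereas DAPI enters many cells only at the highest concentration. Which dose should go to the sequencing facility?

Don't choose yet, because the dye pushes you toward too high a dose and the patches toward too low a one.

Yeast seem to close small wounds by calcium-dependent repair before much DAPI enters. A dose that labels roughly a tenth of cells may label most of them once calcium is chelated. Meanwhile, healthy mothers expose phosphatidylserine at their bud scars and bind Annexin V there. Subtracting the zero-dose count won't rescue you, since SDS can alter how common mothers are and can wound cells that were positive already.

So repeat the series, including a mock culture, and mark the scars. Loosen the walls at room temperature for 60 to 90 minutes, using about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol. Pick a time that admits the probe and preserves scars. Apply red Annexin V for 20 minutes, then Calcofluor white, and collect full-depth stacks in both colors.

At every patch, ask what shape the chitin takes. A ring is a scar, so that patch goes. A spot is what a wound accumulates, so that patch stays. If you threw out everything Calcofluor-positive, you would lose the injuries you came for.

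For each dose, divide the cells with any patch outside scars by all cells scored, and multiply by 100. List burst or evenly stained cells apart. The scar background has not been widely tested, so see for yourself whether mock patches favor rings and induced ones favor spots.

Next, put undigested cells in DAPI medium for 15 minutes with no addition, SDS only, 20 mM EGTA only, or the pair. Treat these percentages as support, since EGTA may make cells more fragile.

Sequence the lowest dose that clearly raises patches outside scars above mock, causes little lysis, and gives high uptake only when SDS and EGTA are combined.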